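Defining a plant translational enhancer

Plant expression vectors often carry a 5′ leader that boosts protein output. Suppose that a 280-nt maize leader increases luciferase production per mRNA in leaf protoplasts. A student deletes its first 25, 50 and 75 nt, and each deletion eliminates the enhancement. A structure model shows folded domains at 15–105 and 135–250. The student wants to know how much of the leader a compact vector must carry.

Active and inactive deletions carry unequal information. An active one establishes that the missing sequence is unnecessary in that setting. An inactive one may merely contain a broken domain that disturbs its neighbor. Because all three cuts fall within the first domain, their agreement cannot establish that this domain is required.

The student should therefore delete it entirely, starting new leaders near 110, 118 and 126, and continue the series through the second domain. Luciferase output per mRNA is converted to retained activity as (deletion − no enhancer)/(complete leader − no enhancer), and control scatter determines the cutoff.

The shortest consistently active leader defines the provisional boundary, even when longer leaders are inactive. Trimming ends once deeper deletions, including removal of the next domain, show no recovery. The student then maps the opposite end, combines the trims and checks the fragment in the intended vector, where it may need flanking sequence.

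Recovery has little documentation, and misfolding is only one possible cause. Should every deeper deletion fail, the original 5′ boundary holds.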